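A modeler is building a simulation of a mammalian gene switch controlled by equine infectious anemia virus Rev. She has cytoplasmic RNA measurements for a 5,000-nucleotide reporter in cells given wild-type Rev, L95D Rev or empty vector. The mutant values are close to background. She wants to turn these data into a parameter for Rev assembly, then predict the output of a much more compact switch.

Approximate background-subtracted output as S = N × F, where N is nuclear Rev availability and F is export competence on that transcript. Then:

S(mutant)/S(wild type) = relative N × relative F.

L95D impairs nuclear localization as well as multimerization. With N small, output collapses whatever F is, so these data cannot supply her parameter.

She should remeasure using L95D with a C-terminal SV40 nuclear localization signal, which partly restores N, or normally localized E109K, which impairs assembly less. Immunofluorescence checks localization. Because dependence tends to grow with length, the compact transcript needs its own measurement.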